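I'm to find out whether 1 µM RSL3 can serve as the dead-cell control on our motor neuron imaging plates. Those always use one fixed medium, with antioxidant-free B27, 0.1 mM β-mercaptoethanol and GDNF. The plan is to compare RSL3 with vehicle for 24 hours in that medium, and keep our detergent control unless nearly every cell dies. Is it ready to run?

I notice an additive at a hundred times the drug's concentration, never varied. At such ratios, an ingredient meant only as support can suppress the very response being measured. β-Mercaptoethanol can indeed shield motor neurons from RSL3, possibly by scavenging radicals, and so make sensitive cells seem resistant. Findings differ among labs, and I'd have to check with and without it before claiming anything about intrinsic sensitivity.

But my question is only whether this dose kills on these plates. If the thiol protects in my test, it will also be there protecting in routine use, and rejecting RSL3 as our control will be correct. Killing in some other medium couldn't change that decision.

I'll run it as written, β-mercaptoethanol included, and record whether RSL3 is a usable control in this medium.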